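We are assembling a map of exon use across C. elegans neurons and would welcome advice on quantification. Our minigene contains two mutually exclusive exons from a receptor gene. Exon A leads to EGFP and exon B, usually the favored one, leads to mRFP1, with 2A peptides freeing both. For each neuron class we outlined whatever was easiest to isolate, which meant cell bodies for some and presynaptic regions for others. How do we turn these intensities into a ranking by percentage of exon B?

The usual approach is to rank cells by red/(red + green), but that assumes both colors are detected equally and each neuron has one ratio throughout. In larval fly motor neurons, soluble reporters can favor the dominant exon more strongly in terminals than in somata. Your ranking could therefore reflect which region you outlined. That evidence is limited to one gene, so measure the effect in your worms as follows.

1. Make a second construct in which B gives green and A gives red. Keep EGFP and mRFP1, because the upstream fluorophore must have no stop codons when read out of frame. TagRFP-T fails that requirement.
2. Image somata and presynaptic regions of identified neurons in both strains. Hold the settings constant and avoid red aggregates.
3. For each class and compartment, obtain R1, the red/green ratio when B is red, and R2, the green/red ratio when B is green. The molar B:A reporter ratio is r = sqrt(R1 × R2), and the percentage of B is 100r/(1 + r). Confirm that sqrt(R1/R2), the relative detection efficiency of red, is reasonably steady across classes.
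4. Rank the classes separately for each compartment. This matters most, and a class lacking somatic data must stay out of the somatic ranking.
5. Calculate D = log2[(presynaptic B/A)/(somatic B/A)] for each construct, using worms as replicates and two-sided tests. An exon-linked shift retains its sign after the exchange, while a color artifact flips it. The mean of the two D values estimates the color-independent shift, and half their difference estimates the color effect.
6. Try sparser expression and several background estimates, since stray light or errors in the dim channel can distort both strains alike.

Label the map as accumulated reporter output. Before presenting its percentages as native exon use, confirm them against endogenous RNA.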